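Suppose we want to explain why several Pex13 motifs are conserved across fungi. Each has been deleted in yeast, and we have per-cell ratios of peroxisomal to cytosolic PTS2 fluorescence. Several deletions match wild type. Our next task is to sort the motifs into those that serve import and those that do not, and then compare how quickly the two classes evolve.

Most people would first sort by the existing ratios. But delivery roughly follows the smaller of two quantities, cargo supply and carrier capacity, where capacity is Pex7 abundance divided by cycle time. While capacity exceeds supply, a slower cycle changes nothing visible, so useful motifs get misclassified. It follows that we should reduce Pex7 equally across strains, stopping while wild type still imports, and remeasure. Slower mutants should then fall behind. Stalled carrier must also accumulate somewhere, so we should check organelle pellets for excess Pex7 at native expression before assigning classes.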